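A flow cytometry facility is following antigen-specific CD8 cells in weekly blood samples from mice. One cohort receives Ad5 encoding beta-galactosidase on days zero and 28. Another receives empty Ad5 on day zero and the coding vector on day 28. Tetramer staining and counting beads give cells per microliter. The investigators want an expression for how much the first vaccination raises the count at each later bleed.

Let B be the mean log count after buffer then vaccine. Earlier Ad5 adds a vector effect v, so empty-first mice give C = B + v. Earlier antigen adds s, so twice-vaccinated mice give A = B + v + s.

Thus A − C yields only s, whereas the total gain is A − B. Anti-vector immunity usually makes v negative, so A − C overstates that gain. Include buffer-first mice as the primary comparator.

Because findings vary between laboratories, measure v = C − B yourself, separately for any antibody or protection readout.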